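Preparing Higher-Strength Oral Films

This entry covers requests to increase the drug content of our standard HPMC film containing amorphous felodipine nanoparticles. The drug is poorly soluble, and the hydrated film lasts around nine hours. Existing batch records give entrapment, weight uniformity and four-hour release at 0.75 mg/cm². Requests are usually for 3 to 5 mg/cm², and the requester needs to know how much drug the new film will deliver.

The usual approach is to check entrapment and weight, then assume at least the old delivery. However, a film can pass both checks and release less mass than its weaker predecessor.

1. Test release at the requested strength first, beside the standard film. Matrices that look alike at low loading can differ greatly at high loading.
2. Time complete disintegration in simulated saliva, because a lasting gel probably holds dissolved drug until it precipitates. No safe cutoff is known.
3. Include low standards and minimize dilution, since only a few percent may emerge.
4. Report mass per area as well as percentage, because a falling percentage alone does not show whether delivery fell.
5. Compare dose per volume with measured solubility, and examine spent films by assay and diffraction. These checks help distinguish saturated medium from internal precipitation, which remains an inference.
6. If delivery falls, replace HPMC with faster-disintegrating hydroxypropyl starch. This is the most important step, because plasticizer swaps and small additions of polyvinyl alcohol or alginate are unlikely to restore release.
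7. Recheck content uniformity and storage crystallinity, since both can suffer in heavily loaded starch.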